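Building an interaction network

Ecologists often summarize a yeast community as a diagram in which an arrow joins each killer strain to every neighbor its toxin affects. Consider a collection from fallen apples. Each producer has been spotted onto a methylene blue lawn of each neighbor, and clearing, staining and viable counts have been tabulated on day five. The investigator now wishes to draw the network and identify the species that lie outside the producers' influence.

Every missing arrow needs checking, because this table records only death and inhibition. Unharmed neighbors may still respond with late, white halos of elongated cells. Repeat negative pairings alongside toxin-free derivatives of the producers, and incubate longer, taking two weeks as an untested starting point. Under the microscope, apply one shape criterion to compare elongated-to-normal ratios beside each spot and in distant lawn. Add a distinct arrow wherever elongation rises only beside the producer. How often this happens is unknown. Without these checks, label the diagram a network of killing and inhibition.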